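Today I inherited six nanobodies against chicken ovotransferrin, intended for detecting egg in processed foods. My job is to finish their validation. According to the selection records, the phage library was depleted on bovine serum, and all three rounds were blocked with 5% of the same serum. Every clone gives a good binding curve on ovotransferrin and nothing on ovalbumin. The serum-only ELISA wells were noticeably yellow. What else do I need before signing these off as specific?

Bovine serum contains transferrin, a relative of my target, and I cannot assume depletion removed clones that bind it. Those yellow wells strengthen the suspicion. Ovalbumin is unrelated, so it could stay negative even for a clone that binds both transferrins equally.

I will test purified bovine transferrin first, titrating each nanobody against it and ovotransferrin with the same concentrations, orientation and fitting model. Then I will calculate Kd(bovine transferrin)/Kd(ovotransferrin). A ratio near one means that clone cannot distinguish them, whatever its selection history, and I will not call it specific.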